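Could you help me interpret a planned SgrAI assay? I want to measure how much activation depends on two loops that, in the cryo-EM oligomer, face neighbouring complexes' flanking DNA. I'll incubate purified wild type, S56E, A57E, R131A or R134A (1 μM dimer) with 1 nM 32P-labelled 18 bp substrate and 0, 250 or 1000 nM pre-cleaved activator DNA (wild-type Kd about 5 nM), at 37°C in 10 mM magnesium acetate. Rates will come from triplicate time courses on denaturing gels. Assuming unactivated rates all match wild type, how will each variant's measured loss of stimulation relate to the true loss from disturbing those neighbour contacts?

Picture a variant dimer arriving in your tube. Its first task is to bind DNA, and having lost an arginine or gained a glutamate, it might hold the activator less tightly, which could mimic a broken neighbour contact. But the concentrations are far above 5 nM. Counting activator as complete sites, 250 nM is about 99% bound with wild type and still about 94% bound after a tenfold loss of affinity. At 1000 nM, the figures are roughly 93% and 80%. Affinity would have to fall around a hundredfold to approach halving the pool of complexes. That is unlikely for single changes in loops facing a neighbour's DNA, and normal unactivated rates support intact folding and site recognition.

Now follow the rare dimer carrying your labelled 18-mer. Its DNA offers almost no flank for a neighbour to grip, so could it be blind to the mutations? It still has its own loops, which reach for the flanks of activator complexes, and those complexes need the same contacts to assemble with one another. The mutations therefore act on the route by which it becomes activated. The short substrate also discourages self-activation, keeping your baseline clean.

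Once recruited, the dimer switches conformation and cuts. It may then leave the oligomer, but the denaturing gel retains the record of that cut. Its remaining chance to mislead you is the wait before quenching: activated wild type can cut within seconds, so late first samples would understate its rate and compress the differences. Sampling within the first few seconds addresses that.

I would expect each variant's measured loss to track the true loss from disturbing those contacts, with little inflation from weaker activator binding. Compare fold stimulation with wild type separately at each activator concentration, since 1000 nM may partly rescue a mildly weakened interface by mass action, while severe variants should stay near their unactivated rate.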